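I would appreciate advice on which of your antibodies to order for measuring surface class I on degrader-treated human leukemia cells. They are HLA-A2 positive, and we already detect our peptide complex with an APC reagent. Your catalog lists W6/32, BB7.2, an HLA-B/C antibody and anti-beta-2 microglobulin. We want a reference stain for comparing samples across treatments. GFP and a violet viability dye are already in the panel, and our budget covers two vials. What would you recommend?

I would order BB7.2 and the HLA-B/C antibody, assuming your peptide is presented by A2. Use HLA-B/C as the reference and BB7.2 to track A2 itself. A flood of peptide can raise surface A2, so normalizing to it could hide part of your effect. W6/32 and anti-beta-2 microglobulin also count A2 and share that problem.

Choose PE for both, which fits your panel, and stain in separate tubes, since BB7.2 may compete with your APC reagent. Titrate each, use Fc block, and include GFP-only cells for compensation.

Before ordering, check that your line expresses HLA-B/C and that the clone does not cross-react with your HLA-A alleles. If B/C is very low, substitute W6/32. Report raw intensities alongside ratios, because treatment can shift the reference too.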